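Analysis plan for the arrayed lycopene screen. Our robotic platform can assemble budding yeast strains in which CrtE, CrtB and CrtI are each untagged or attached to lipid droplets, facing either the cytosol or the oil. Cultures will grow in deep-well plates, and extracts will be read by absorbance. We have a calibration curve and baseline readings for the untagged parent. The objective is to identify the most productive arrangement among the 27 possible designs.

We will analyze single fusions before building combinations. Adding up each tag's estimated benefit would assume that the tags act independently, whereas anchored proteins appear to compete for droplet surface. Two helpful fusions can therefore yield much less together than the better one alone. Adding tags cumulatively would also confound crowding with enzyme damage.

1. We will rank enzymes by their substrates' preference for oil. CrtI leads because it consumes phytoene. Unclear rankings will be resolved with ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), corrected for ionization at cytosolic pH. More negative values rank higher.

2. Oriented anchors will be made by removing one arm of a droplet protein's hydrophobic hairpin. Each will retain the hinge containing proline and positively charged residues, which targeting requires, and join a terminus the enzyme tolerates.

3. The first plate will carry replicates of the parent, CrtI in each orientation, and CrtE facing the cytosol. CrtB has lower priority. Enzymes with water-soluble substrates will not face inward, as this can stop production.

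4. Microscopy will verify localization. Gently prepared lysates will be treated with proteinase K and blotted. Digestion will indicate cytosolic exposure, and protection will count as indirect evidence of inward orientation.

5. Only fusions that outperform the parent will be combined. The primary comparison will be combination titer divided by best single-fusion titer on the same plate. A combination advances only if this ratio exceeds one by more than replicate variation. Gain over the parent will also be reported.

6. Each protein will be blotted alone and co-anchored. Reduced abundance will suggest competition, particularly if enlarging droplets with oleic acid recovers some titer.

This ordering rests on few pathways, and co-anchoring has not lowered yield in every laboratory. Step 5 will establish whether it does in ours.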